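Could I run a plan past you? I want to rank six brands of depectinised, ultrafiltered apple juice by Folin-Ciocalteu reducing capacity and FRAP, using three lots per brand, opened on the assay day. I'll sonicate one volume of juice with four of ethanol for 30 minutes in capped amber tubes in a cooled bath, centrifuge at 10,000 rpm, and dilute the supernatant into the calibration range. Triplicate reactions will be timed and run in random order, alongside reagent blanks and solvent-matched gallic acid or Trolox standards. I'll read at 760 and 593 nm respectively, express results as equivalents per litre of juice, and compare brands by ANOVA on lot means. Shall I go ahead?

The place we could most easily lose reducing material is the pellet. Four volumes of ethanol bring the mixture to roughly 80%, which precipitates pectin and protein. In cloudy juice, these and the pulp could carry bound procyanidins down with them, to a different extent in each brand. Your juices are depectinised and ultrafiltered, however, so that material has largely gone already. Chlorogenic acid, catechins and other small phenolics should stay in the supernatant we measure.

Could they change before we get there? Sonication can warm samples and promote oxidation, particularly of ascorbate, while evaporation would concentrate the extract. A cooled bath and capped amber tubes limit heating, evaporation and light damage, and opening on the day limits air exposure. Polyphenol oxidase should have little activity after processing and dilution in ethanol. The sonication may accomplish little in clear juice, but it is unlikely to reorder the brands.

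In the reactions, added vitamin C would raise both readings and could put a fortified brand first. That would mislead us if we called the result phenolic content, but you are ranking reducing capacity, to which ascorbate properly contributes. Sugars respond only weakly in the Folin assay and should be broadly similar among brands. Ethanol can alter colour development or cause haze with carbonate, but dilution into the aqueous reagents lowers its concentration considerably, and your standards are solvent-matched. Diluted clear juice also absorbs very little at 593 or 760 nm.

Converting back to litres of juice accounts for the initial fivefold dilution and any later one. The slight contraction on mixing ethanol and water is essentially common to all samples. The two assays may rank brands differently because they work at different pH, without either being wrong.

I would go ahead as planned. With these clarified juices, I am fairly confident that the risk of preparation distorting the ranking is low.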